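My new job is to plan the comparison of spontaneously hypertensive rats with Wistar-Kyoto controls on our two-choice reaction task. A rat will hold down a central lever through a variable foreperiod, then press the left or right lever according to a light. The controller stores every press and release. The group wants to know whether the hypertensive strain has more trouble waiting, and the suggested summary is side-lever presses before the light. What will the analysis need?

A quick tally of early side presses could declare the strains equally good at waiting even if one keeps letting go of the central lever and pressing it again. That blind spot is real in rats heavily exposed to ethanol before birth. In a nose-port task where leaving only pauses the timer, they withdraw and return more than controls, with no clear excess of early reward-port entries. I can't assume that carries over to hypertensive rats on levers, but our logs let me find out.

First, I'll read the controller program to see what a release does. If it resets the foreperiod or brings a timeout, I have even less reason to expect the same pattern, though I'll score it regardless.

Second, I'll define a hold break as a release before the light followed by another central press, with no side press between them. Early side presses get their own count. I'll check that switch bounce isn't being logged as releases.

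Third, I'll discard correction trials and turn both counts into rates per trial. Whatever I do about extreme values must apply to both, or I could manufacture an advantage for one.

Fourth, I'll settle any division into short and long foreperiods before seeing results. Longer waits offer more time to let go, so the strains need matching schedules.

Fifth, I'll standardize the strain effect on each measure and estimate the difference between those effects, bootstrapping by litter. Finding that only one passes a significance threshold won't tell me it is more sensitive. I'll make that claim only if the direct comparison is clear.

Finally, this strain is known to be active, so extra releases might just be restlessness. I'd want video or activity data before writing "impulsive." I'll send the group a plan with hold breaks and early side presses as two main outcomes, both to be reported.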